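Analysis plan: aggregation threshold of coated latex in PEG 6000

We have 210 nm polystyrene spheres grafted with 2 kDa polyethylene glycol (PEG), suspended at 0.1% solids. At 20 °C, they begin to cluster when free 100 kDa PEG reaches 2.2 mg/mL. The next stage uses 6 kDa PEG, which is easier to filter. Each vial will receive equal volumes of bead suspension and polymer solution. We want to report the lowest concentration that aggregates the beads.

The expected threshold is 40–50 times the long-chain value, or roughly 90–110 mg/mL. This is a mass ratio and needs no further molecular-weight conversion.

We will not set the range by hard-sphere or overlap scaling. These suggest about 3–20 mg/mL, where every vial would probably stay dispersed. Short coils may penetrate the graft, whose soft repulsion may also mask their attraction, although that explanation is untested.

From a 300 mg/mL stock, we will prepare final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL, holding solids at 0.1% and temperature near 20 °C. A vial will count as positive if it separates and forms sediment while the blank remains uniform. Short chains should act rapidly, so distinctive cluster shapes are not required.

We will refine below the first positive concentration, or extend upward with stronger stock if none appears. Redispersion on dilution will be our check for depletion flocculation. Because the multiplier rests on thin evidence from one particle type, we will report only the measured interval as the threshold.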